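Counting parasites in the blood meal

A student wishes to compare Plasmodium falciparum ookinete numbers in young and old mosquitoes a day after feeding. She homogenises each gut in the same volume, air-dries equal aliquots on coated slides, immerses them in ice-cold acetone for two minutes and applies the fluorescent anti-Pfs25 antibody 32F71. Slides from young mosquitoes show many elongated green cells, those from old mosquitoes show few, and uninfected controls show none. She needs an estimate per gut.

Count the stained ookinetes in each aliquot and multiply by the total homogenate volume divided by the aliquot volume. Then compare the age groups, including any zeros. Low counts with 32F71 become suspect after paraformaldehyde fixation, which apparently prevents it from recognising ookinetes and leaves infected samples as blank as uninfected controls. These slides were fixed briefly in cold acetone, which preserves binding, so the ordinary reading holds. Homogenising destroys information about position, but the student asks only how many ookinetes are present, and her preparation needs no change.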